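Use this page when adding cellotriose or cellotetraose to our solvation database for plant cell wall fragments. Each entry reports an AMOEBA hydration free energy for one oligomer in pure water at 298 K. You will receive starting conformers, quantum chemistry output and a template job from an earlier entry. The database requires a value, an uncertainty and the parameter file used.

Most people would begin with the standard parameter recipe, including its reduction of hydroxyl oxygen quadrupoles to 0.7. That factor suits small alcohols, but here it removes roughly 1 kcal/mol of stabilization at each of eleven or more hydroxyls.

1. Build multipoles in Poltype2 with grid-based distributed multipole analysis, retaining full oxygen quadrupoles and adding no hydrogen scaling. This preserves hydrogen bond strength and matters most.
2. Verify the finished file against the unscaled values, since the reduction may be automatic. Undo it by dividing each affected component by the factor used.
3. Subtract the free energies of turning off electrostatics and van der Waals interactions in water from that of turning off electrostatics in vacuum. Run three replicates, because bootstrap errors are optimistic.
4. Include β-glucose as a control, expecting about −26 kcal/mol. Its experimental benchmark is uncertain, so also look for about 11 hydrogen bonds to water.
5. Mark the file for use below about 0.5 mol/kg, because unreduced quadrupoles aggravate slow diffusion in crowded solutions.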